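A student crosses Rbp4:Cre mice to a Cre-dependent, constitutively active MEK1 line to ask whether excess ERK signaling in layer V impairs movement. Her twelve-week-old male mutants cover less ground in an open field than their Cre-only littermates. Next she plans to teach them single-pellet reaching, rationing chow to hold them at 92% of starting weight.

**Why is this ration unsafe?**
Rbp4:Cre also recombines in liver, which active MEK1 enlarges. Even mild restriction can sicken or kill these mice, for reasons not established, and liver mass may hide wasting.

**How should she motivate reaching?**
She should remove chow from both genotypes for just 2-4 hours, trying two first, before one daily 5-minute session. She should otherwise feed freely, check condition daily, and stop fasting and call a veterinarian if illness appears.

**Does the shorter distance demonstrate layer V dysfunction?**
No. Liver disease is a plausible, untested alternative. Separating them requires brain-restricted MEK1 activation.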